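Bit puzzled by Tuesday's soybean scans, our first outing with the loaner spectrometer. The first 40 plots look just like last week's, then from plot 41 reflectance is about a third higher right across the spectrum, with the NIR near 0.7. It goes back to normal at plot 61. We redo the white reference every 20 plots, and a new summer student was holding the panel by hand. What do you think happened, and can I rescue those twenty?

The white reference taken before plot 41 was almost certainly too low, and the twenty plots are probably recoverable. The error spans exactly one reference interval, and a panel reading 25% low makes everything after it a third too high.

Most likely the panel was tilted away from the sun. It could also have been partly shaded, or held so that the sensor saw past its edge. A passing cloud during the reference would do much the same. The loaner itself looks fine, given the good plots on either side.

If raw counts were saved, divide the suspect reference by the average of those taken before plots 21 and 61. A nearly flat ratio around 0.75 suggests tilt. A ratio that is noticeably higher in the blue suggests shade, while a step up at the red edge means leaves were in view. Whichever it was, provided the sky was steady, you can interpolate between the good references by time and recalculate plots 41 to 60. Use dark-corrected counts and allow for any change in integration time.

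If you only have reflectance, divide the block's mean spectrum by that of comparable plots on either side. If the ratio is flat, divide all twenty spectra by that one factor, which should be about 1.33. This also removes any real average difference in those plots, so flag them and run your analysis with and without them. NDVI and simple band ratios are unaffected by a flat error, but EVI, SAVI and absolute reflectance need the correction. If the ratio is strongly curved, or those plots make up a treatment of their own, rescan them soon with a few good plots for comparison.

Next time, put the panel on a tripod with a bubble level and have the student stand well clear. After each reference, rescan the plot you just finished. It takes seconds, and a jump of more than about 5% tells you to check the reference.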